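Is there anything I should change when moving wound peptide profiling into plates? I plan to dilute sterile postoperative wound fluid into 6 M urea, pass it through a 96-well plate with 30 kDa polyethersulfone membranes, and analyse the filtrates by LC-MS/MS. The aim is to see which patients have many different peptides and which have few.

Add RapiGest to 0.05% final concentration, and let the mixture stand for 30 minutes at room temperature before filtering. With regenerated cellulose spin filters, acute wound fluid in plain urea yields fewer gel bands and identifications than it does with this additive, so a short list can reflect the preparation. That benefit is unproven on polyethersulfone, so check your plate by splitting one fluid into replicate wells with and without RapiGest. Unless plain urea does just as well there, use RapiGest for every patient, and re-extract any sparse urea-only sample before calling it peptide-poor.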